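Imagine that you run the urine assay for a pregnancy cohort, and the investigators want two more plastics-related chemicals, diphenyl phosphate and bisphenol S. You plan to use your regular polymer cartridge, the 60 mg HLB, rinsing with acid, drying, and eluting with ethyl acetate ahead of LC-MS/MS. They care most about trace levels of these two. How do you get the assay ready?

Most people trust the existing panel's recovery, but that hides compound-specific losses. Both newcomers recover far worse on your cartridge than on 30 mg Bond Elut Plexa. HLB's pyrrolidone groups could be clinging to them, or its bigger bed could be staying damp. Yet for 5-hydroxy-imidacloprid, HLB wins.

So run your whole panel on both, scaling solvents to bed mass. Spike pooled urine before extraction, and spike matching eluates before evaporation. Divide the first area by the second for the fraction recovered. Once that confirms the gap, switch these two to Plexa.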